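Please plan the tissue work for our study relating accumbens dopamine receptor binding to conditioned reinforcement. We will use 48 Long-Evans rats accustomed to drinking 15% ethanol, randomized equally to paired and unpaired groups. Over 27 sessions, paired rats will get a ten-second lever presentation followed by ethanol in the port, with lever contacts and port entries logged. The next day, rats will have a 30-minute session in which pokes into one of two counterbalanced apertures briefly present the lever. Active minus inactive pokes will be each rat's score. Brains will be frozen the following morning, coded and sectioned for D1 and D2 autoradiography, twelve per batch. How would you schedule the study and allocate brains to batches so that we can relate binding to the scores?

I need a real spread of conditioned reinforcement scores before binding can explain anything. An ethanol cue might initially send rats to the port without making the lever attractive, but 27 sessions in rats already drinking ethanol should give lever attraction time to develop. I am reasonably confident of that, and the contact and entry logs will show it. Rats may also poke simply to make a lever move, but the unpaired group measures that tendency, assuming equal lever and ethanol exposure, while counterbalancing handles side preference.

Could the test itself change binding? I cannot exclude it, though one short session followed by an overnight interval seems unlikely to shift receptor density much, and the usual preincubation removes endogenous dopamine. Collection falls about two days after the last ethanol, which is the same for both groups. Freezing is irreversible, though, so will one session on unfamiliar apertures have measured reinforcement by then? The design alone cannot tell me. It has been found experimentally with ethanol cues that active preference can be absent at first and appear only between the second and fourth tests, sometimes just in rats that engaged the lever. That evidence is thin, and food cues in other laboratories often work immediately, so the timing needs checking here.

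I will train on days 1 to 27, test daily without ethanol on days 28 to 31, and freeze on day 32. The prespecified score will be active minus inactive pokes averaged over the four tests. Before collection, I will compare paired and unpaired rats session by session, since a preference can emerge and fade. Each of four coded batches will hold six brains per group spanning the scores, and I will model score against binding, group and their interaction, with batch as a blocking factor.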